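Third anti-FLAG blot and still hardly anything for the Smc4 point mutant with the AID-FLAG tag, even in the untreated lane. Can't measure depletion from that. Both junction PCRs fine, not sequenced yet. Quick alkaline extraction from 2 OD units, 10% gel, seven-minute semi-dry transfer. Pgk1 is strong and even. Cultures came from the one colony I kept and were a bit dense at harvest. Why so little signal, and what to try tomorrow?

My bet is poor transfer. Tagged Smc4 is roughly 170 to 190 kDa and will barely leave a 10% gel in seven minutes, whereas Pgk1 transfers easily.

Tomorrow, use a 6% or gradient gel and wet transfer cold at 100 V for 90 minutes, with 10% methanol and 0.05% SDS. Harvest at OD 0.5 to 0.8 and boil promptly, since dense cultures can yield less Smc4. Include a large FLAG-tagged control, ideally wild-type Smc4, and Coomassie stain the gel afterwards to see what stayed behind.

If only the control is strong, suspect an unstable mutant or a faulty tag. Send the junction and whole tag for sequencing now, because PCR misses frameshifts. If that's clean, try TCA extracts from cells grown at 25°C, then rebuild if needed, keeping three clones.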